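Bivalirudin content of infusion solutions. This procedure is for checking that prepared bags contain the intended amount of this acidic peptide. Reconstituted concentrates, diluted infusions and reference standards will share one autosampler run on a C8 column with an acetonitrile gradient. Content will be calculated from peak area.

1. **Inject a clean blank, the highest standard and then water.** A different acidic peptide reportedly carries over on C18, even with gradients reaching 98% acetonitrile. Whether bivalirudin does so on C8 needs checking, and a strong gradient cannot answer that.
2. **Follow with 75 µg/mL protamine alone.** It might free peptide that water leaves. It comes last because it may coat the flow path.
3. **When both blanks are clean, repeat with 75 µg/mL protamine in the standard.** Its benefit is untested in this assay, so compare areas and blanks directly.
4. **Adopt the spike only if evident carry-over becomes negligible or the standard's area increases.** Require clear mixtures and resolved peaks, since precipitation or overlap would distort content.
5. **If adopting it, spike every standard and sample vial.** Confirm recovery in one infusion sample, whose matrix differs from the standards. Otherwise, omit protamine and try needle washes for any residue.
6. **Keep blanks after concentrates.** Leftover peptide could make a weak bag pass, so inject dilute infusions only once the blank is clean.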